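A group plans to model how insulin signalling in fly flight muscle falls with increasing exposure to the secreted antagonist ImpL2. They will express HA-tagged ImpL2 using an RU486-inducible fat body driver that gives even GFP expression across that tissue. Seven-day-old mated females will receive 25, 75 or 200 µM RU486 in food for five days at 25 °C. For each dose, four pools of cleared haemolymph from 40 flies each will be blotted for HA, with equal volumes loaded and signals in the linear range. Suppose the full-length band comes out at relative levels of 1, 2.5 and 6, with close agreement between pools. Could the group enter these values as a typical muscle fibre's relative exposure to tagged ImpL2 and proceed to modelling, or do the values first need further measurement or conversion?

What a fibre encounters is the ImpL2 in the fluid around it, and the blot samples haemolymph directly. Any nonlinearity in feeding, induction, secretion or clearance is therefore already included in 1, 2.5 and 6. Equal volumes and linear signals make these concentration ratios, and the full-length band excludes smaller tagged fragments.

Could the pooled concentration misrepresent a typical fibre? If tissues captured the protein very quickly, it would stay near its source and distant fibres would see little. If removal were very slow, it would mix thoroughly but take a long time to level off. Here the source is widespread, the driver is even, and haemolymph typically circulates in minutes, so steep gradients seem unlikely. Five days is also long compared with the usual induction time of a day or two, and the values describe day five exposure even without a perfect plateau.

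I next consider access. Flight muscle is bathed in haemolymph and has no sealed barrier like the brain's. Its basement membrane should pass a protein of roughly 30 kDa, and any constant fractional access cancels between doses. Saturable local binding could distort the ratios while sites fill, but nothing here suggests that after days of supply.

Would I need to convert to free protein? At low expression, a larger share may be bound to insulin-like peptides, while at high expression more is spare. That sequestration is how ImpL2 acts, however, so it belongs in the response being modelled. Endogenous ImpL2 similarly contributes to the baseline without changing the measured ratios of tagged protein. Pooling hides differences between flies, but four agreeing pools of 40 suit a model of typical exposure.

I am fairly confident that no further measurement or conversion is needed. The group can enter 1, 2.5 and 6 as relative exposure to tagged ImpL2 and proceed to modelling.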